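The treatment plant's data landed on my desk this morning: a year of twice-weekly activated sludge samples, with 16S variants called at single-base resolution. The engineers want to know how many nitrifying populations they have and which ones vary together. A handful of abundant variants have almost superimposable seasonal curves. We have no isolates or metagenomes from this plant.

My first impulse is to pool whichever curves keep a fixed proportion. But ammonia oxidizers supply nitrite oxidizers, so two quite different cells could do exactly that, and pooling would delete the partnership the engineers care about. Nor would a slowly changing proportion rule out one genome, given that strains can differ in their mix of copies.

I'll use agreement in both reads and percentages just to pick pairs. Next I'll name them using MiDAS, align them to each other, and look for full-length matches in genomes from both groups and their kin.

Sequences that match different taxa, with cross-matches far worse than the percent or so expected among copies, stay apart. I'll pool close trackers only on finding both, letter for letter, at different positions in one genome. Then I'll see whether reads follow that copy ratio and whether either ever peaks alone.

Genome coverage for sludge is patchy. Taxonomy should still separate distant pairs, but any pooling will be provisional, and similar pairs without a shared genome will get an upper and a lower count.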